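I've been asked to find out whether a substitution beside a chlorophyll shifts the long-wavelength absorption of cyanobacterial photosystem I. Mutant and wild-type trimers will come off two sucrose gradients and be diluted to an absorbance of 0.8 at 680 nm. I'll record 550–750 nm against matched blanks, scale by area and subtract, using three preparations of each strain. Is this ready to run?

Detector saturation is the obvious worry, but 0.8 is comfortably within the linear range.

I am, though, treating everything in a collected band as part of the complex. Passengers get counted as components whenever they both travel with a particle and contribute to its signal. In these preparations, uneven amounts of loose carotenoid can imitate a mutation effect at 350–520 nm.

But my scan begins at 550 nm. These carotenoids absorb essentially nothing across my window, so they can change neither the scaling nor the red difference.

Two gradients will do. I'll correct the baselines, scale to equal areas, subtract wild type from mutant, and look for paired positive and negative lobes exceeding the variation among wild-type preparations.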